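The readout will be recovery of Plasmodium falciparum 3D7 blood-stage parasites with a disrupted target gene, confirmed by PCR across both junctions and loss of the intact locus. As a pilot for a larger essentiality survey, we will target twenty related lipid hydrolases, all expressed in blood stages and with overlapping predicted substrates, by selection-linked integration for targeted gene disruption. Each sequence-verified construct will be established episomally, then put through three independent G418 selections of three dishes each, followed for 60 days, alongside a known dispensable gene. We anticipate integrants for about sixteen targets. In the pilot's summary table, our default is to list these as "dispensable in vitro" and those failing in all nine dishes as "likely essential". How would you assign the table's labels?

I'll start with the sixteen or so expected successes. Both junctions plus loss of the intact locus rule out survival on an episome or a retained wild-type copy. Related hydrolases could compensate for one another, but a gene covered by a relative is still individually dispensable. For truncations that remove the catalytic machinery, as a disruption is designed to do, that label holds.

What would nine failed dishes tell me? The constructs are sequence-verified and established episomally, so cloning errors and failed transfection are covered. Three independent selections over 60 days make bad luck less likely, and the dispensable control shows that the drug and procedure work.

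But does selection work equally well at every locus? In selection-linked integration, the G418 resistance marker has no promoter of its own. It is expressed from the target's promoter after integration, so each of the twenty targets sets its own resistance level. Blood-stage expression doesn't tell me that the level is high enough, or sustained through enough of the cycle, to protect the parasite. A weakly expressed, entirely dispensable gene could yield correct integrants that G418 then kills. A short homology region or poorly recombining locus could likewise yield nothing.

Those failures would recur in all nine dishes, and the control, with its own promoter and locus, would not expose them. Nor can I assume they'd be a small share of the negatives. Overlapping substrates make individual essentiality less likely, and technical failure at just a few loci could account for all four.

To support essentiality, I'd need at least to recover a function-preserving integrant at the same locus, ideally using the same homology region with a recodonised remainder of the gene, under identical selection. The pilot doesn't include that comparison.

So I'd label confirmed disruptions "dispensable in vitro" and the failures "no disruptant recovered; essentiality unresolved". I'd upgrade a failure to "likely essential" only once its matched, function-preserving integration succeeds.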